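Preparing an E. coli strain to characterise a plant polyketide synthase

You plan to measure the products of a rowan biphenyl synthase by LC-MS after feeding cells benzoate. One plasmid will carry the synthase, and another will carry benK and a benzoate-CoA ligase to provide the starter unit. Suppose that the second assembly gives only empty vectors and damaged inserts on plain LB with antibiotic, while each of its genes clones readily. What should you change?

Diagnosis: This combination is known to fail in E. coli on rich medium. BenK plus a CoA-activating enzyme gives no correct clones even when no benzoate is supplied, although a bigger plasmid that also encodes benzoyl-CoA consumption can be recovered. Repeating the small assembly can therefore hold up the whole project. The likely explanation is that background expression converts traces of benzoate into benzoyl-CoA, leaving too little free CoA.

Action: Redesign the supply plasmid so that it carries its own consumer.

1. Assemble benK, the ligase and Geobacter metallireducens bbsABCD, which encodes a thiolase and a dehydrogenase. A plant biphenyl synthase appears to serve as well, so you can also try your own enzyme in that position and see whether correct clones emerge.

2. Make sure that no intermediate contains just the transporter and ligase.

3. Sequence the clones and assay thioester formation. Confirm uptake by showing that benzoate inhibits growth more than in a control without BenK.

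Take a consumer-bearing clone that passes these checks into the LC-MS work.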